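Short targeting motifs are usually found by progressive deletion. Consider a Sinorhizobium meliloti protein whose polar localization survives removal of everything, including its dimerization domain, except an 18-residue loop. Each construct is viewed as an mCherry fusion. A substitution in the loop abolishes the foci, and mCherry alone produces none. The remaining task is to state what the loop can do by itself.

Declaring the loop sufficient could conceal a need for dimerization. Despite its monomeric label, mCherry may pair weakly and substitute for the deleted domain, and the controls establish only that the loop is necessary. Because evidence for this effect is sparse, test it directly. At similar protein concentrations, compare otherwise identical fusions to monomeric superfolder GFP (lysine 206) and to its dimerizing variants (alanine 206 or tyrosine 149). Localization of the monomeric fusion shows that no added dimerizer is required. If only the variants localize, while free tags remain diffuse, the loop is sufficient when dimerized.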